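A yeast chromatin researcher would expect a mark carried by new histones to rise wherever they are being loaded onto repaired DNA. Yet that mark, H3K56 acetylation, can stay flat, probably because sirtuin enzymes erase it quickly. Inhibiting them reveals a brief rise. In any system, an unchanged level is compatible with very different rates of supply.

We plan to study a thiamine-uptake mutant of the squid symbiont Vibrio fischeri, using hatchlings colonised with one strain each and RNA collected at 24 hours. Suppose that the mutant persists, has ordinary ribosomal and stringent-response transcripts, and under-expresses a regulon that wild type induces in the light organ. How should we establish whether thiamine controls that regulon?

Here too, an unchanged level invites a conclusion about a rate that it cannot supply. The flat histone mark hides activity, whereas the ordinary ribosomal profile could hide inactivity, and we would credit thiamine with specific control. Because sequencing gives only relative abundance, blocking removal is no answer here. We need to demand something new of the cells.

An uptake mutant can lose gene induction altogether while those transcripts look normal. This is known from one bacterium in macrophages, so in squid it is a suspicion to test first.

1. Give both strains a reporter with an unrelated inducer, and confirm it in culture.
2. Induce separate groups soon after colonisation and at 24 hours, using the shortest pulse that separates wild type from vehicle.
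3. Count responders among all bacteria, identified by an independent label, and plate for viability.
4. Provided that wild type responds, read an early-only response in viable mutants as quiescence. Pursue specific regulation if the late response is preserved.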